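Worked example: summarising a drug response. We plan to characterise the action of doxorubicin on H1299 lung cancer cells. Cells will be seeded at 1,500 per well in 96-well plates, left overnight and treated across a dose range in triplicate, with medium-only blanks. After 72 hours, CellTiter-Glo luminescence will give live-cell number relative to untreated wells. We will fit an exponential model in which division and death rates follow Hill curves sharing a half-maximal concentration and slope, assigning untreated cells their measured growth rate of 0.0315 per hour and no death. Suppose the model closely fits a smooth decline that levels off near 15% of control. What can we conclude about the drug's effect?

I'll start with the cells in an untreated well. At 0.0315 per hour, they multiply about 9.7-fold over 72 hours. A plateau at 15% of control therefore corresponds to about 1.45 times the number present at dosing, or net growth of roughly 0.005 per hour.

Each treated cell can divide, arrest or die. If it dies, its ATP is quickly lost, so it leaves no record in the assay. A cell that was never born and one that was born and then died both contribute nothing. The model has the same blind spot, because live-cell number depends only on division minus death. With a shared half-maximal concentration and slope, the two maximal effects simply add into one term. I could cut division by about 84% with no death, or leave division untouched and add death at about 0.026 per hour, and get identical curves at every dose. Fixing the untreated rates does not separate these cases, and any split the software returns will reflect its starting values or constraints.

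Next I follow the survivors into lysis, where their ATP becomes light. Doxorubicin-arrested cells often enlarge and hold more ATP each, and blanks cannot correct for that. An increase of only about 1.5-fold per cell, which is quite plausible, would erase the apparent net growth. The wells could even contain fewer cells than at dosing.

I can conclude that doxorubicin reduces the viable-cell ATP signal by up to about 85% at 72 hours, and I can report its half-maximal concentration. I cannot say how much comes from slower division and how much from killing, however close the fit, nor call the plateau a resistant 15%. I would fit a single net effect for now. To separate the rates, I would image live and dead cells from dosing onwards with a nuclear label and a death dye, counting deaths before the corpses detach or disintegrate.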